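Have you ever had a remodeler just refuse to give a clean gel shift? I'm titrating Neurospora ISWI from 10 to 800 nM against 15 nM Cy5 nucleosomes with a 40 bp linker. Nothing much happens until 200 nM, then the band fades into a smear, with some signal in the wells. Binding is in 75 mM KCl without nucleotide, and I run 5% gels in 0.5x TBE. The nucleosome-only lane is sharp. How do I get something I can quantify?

It's a common problem with remodelers. Most likely your complex falls apart during the run, and by the time you add enough ISWI to see anything, extra copies pile on and stick in the wells.

Change the gel first. Try 4% acrylamide in 0.25x TBE, pre-run and run at 4 °C at about 100 V for as short a time as separates the bands. Bind for 20 to 30 minutes in 50 mM KCl with 5% glycerol, 0.1 mg/mL BSA and 0.01% NP-40, and load without dye. Drop the nucleosome to 5 nM and space points closely from 25 to 500 nM.

The other suspect is aggregated or partly inactive protein. Spin your top concentration in binding buffer for 10 minutes at full speed and compare input and supernatant by SDS-PAGE. If you lose protein, repeat gel filtration and use the fresh peak. If it stays soluble, crosslink a duplicate binding reaction with 0.05% glutaraldehyde for 10 minutes on ice in HEPES, then quench with Tris. A discrete band points to dissociation in the gel, though I wouldn't fit crosslinked samples.

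Your existing gels may already be usable. Fit loss of the free band to a Hill curve and report an apparent half-saturation value, excluding lanes with heavy well signal. If smearing persists, take the same Cy5 nucleosomes to MST.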